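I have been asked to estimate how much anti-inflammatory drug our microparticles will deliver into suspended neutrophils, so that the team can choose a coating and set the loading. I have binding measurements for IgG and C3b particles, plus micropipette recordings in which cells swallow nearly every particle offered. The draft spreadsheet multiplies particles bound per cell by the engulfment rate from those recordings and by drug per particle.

A particle presented by pipette can be engulfed readily even when the same coating, met in suspension, often leaves it stuck outside. Our spreadsheet could therefore overstate delivery with C3b and lead us to underload the drug. I have no correction factor, so I need to measure that term afresh.

I will tag particles covalently with an Atto647 oligonucleotide, match coating densities below the uptake plateau, and include uncoated controls. After shaking ten per cell in serum-free medium for 15 minutes at 37°C, I will chill and divide the samples. One half gets buffer and the other gets 1 µM complementary BlackBerry Quencher strand, for ten minutes on ice before fixation and cytometry.

My replacement term is (Q/U − r)/(1 − r), calculated per donor. Q and U are background-subtracted means of all neutrophils with and without quencher, and r is the same ratio for free particles. This assumes entry does not alter brightness. I will check particle location by confocal imaging before anyone sets the loading.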